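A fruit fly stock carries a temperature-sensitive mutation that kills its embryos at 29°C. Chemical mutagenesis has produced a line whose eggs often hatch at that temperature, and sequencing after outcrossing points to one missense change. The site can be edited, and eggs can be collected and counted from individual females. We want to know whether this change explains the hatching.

Consider how a hatch count arises. In a simple model, an embryo hatches when some essential function exceeds a threshold, H. The parent supplies F(T), which falls as temperature T rises. The candidate adds s, and other variants in the selected line add b.

The screen acted on the whole genome, so it establishes only that F(29) + s + b often exceeds H. Outcrossing need not remove b, since choosing survivors retains helpful variants. Editing the candidate into the parent gives F(29) + s, which may fall short. A real suppressor can therefore yield almost no larvae.

Cooling raises F. Where the parent just begins to hatch, many embryos lie slightly below H, and adding s carries them over. Half a degree can be enough, although the model supplies no universal offset. The steps follow from this.

1. Recreate the change in the unmutagenized parent, revert it in the selected line, and put it into wild type.
2. Lower the parent from 29°C in 0.5°C steps until larvae appear.
3. Before scoring edited flies, commit to testing and reporting every step from 29°C to that point.
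4. Include the parent and selected line throughout. Measure temperature beside the eggs, and keep the stage and length of exposure constant.
5. Divide eggs hatched by eggs laid for each female, and compare genotypes within each temperature.
6. If the edit alone lowers hatching, compare the double mutant with the product of the single-mutant viabilities. Values of 0.20 and 0.80 would predict 0.16 without interaction.

Rescue lost on reversion shows that the selected line needs the change. Rescue confined to cooler conditions identifies a partial suppressor, and better hatching in the selected line suggests background help. Confirm with independent edits and, if possible, examine the cellular defect. Reject the candidate only if reversion does nothing and recreation fails even where the parent starts to survive.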